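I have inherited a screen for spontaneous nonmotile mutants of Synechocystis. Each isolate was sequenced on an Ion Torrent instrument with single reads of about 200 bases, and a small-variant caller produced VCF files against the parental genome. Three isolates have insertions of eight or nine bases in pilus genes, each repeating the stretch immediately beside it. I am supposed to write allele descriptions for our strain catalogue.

What could these reads actually show? Synechocystis has mobile insertion sequences, and 200 bases cannot cross one. If an element duplicated its target, reads from both sides would align through that target before entering the element, and a caller might reduce this to a tiny insertion. I know the problem from breseq's "1→2" entries. I don't know how often this caller does it, so I'll check directly and meanwhile mark all three as probable element insertions, including any that look in-frame.

There are no mates to consult, so I'll extract the clipped tails and search them against the genome's elements. Opposite element ends on the two flanks would support insertion. Reads running through both repeats into unique DNA on either side would establish a simple duplication.

Then I'll amplify each locus beside the parent, allowing time for several kilobases, and Sanger-sequence both ends of any enlarged product. Repeat length alone won't name the element. Each confirmed insertion will be catalogued as one gene interruption, with its element, orientation and target repeat.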